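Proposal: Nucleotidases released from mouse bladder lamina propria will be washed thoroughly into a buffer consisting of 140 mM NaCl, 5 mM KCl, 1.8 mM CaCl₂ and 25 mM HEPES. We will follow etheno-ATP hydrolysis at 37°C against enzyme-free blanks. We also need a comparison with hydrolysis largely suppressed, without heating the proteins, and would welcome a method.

Review: The usual choice is chelation, which here means taking one cofactor from several enzymes at once. Their reactions can then diverge, provided another usable cofactor remains. In this mixture, EGTA with magnesium present can accelerate ATP breakdown and block ADP breakdown, although reports are mixed and anyone using that buffer should check each step separately.

Your buffer contains no magnesium. Binding its calcium leaves neither activating ion, a condition that nearly abolishes ATP hydrolysis, so ordinary chelation will serve. Add EGTA to 5 mM from a neutralised stock, keep the pH at 7.4, and then add substrate. Read the remaining activity against the blanks you have already planned.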